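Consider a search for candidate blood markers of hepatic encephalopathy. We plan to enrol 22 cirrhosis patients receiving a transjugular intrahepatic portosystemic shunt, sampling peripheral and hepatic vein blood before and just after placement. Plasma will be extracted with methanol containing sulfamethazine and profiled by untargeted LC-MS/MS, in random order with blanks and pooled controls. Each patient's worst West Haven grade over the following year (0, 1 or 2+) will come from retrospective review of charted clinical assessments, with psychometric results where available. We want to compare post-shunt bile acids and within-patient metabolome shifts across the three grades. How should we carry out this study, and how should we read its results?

Let's follow a bile acid from the gut. It travels in portal blood, is mostly extracted by the liver, and otherwise reaches the hepatic vein and circulation. After placement, a catheter near the shunt can collect largely portal blood, while one elsewhere collects liver effluent. That difference could be severalfold, so we fix and record catheter position and analyse the two sampling sites separately. Peripheral blood is already mixed and is our best source for a practical marker.

Between draws, the patient also receives sedation, contrast, fluids and perhaps heparin, which releases lipases that can keep generating fatty acids in the tube. These can dominate individual features, but should mainly blur grade comparisons unless treatment differs by grade. We standardise fasting and draw times, discard catheter dead volume, chill and spin promptly, and flag drug-related features.

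In the extraction, could albumin carry our bile acids into the pellet? Around four volumes of cold methanol releases them well, so losses should be small beside the biological variation. Sulfamethazine tracks injection consistency but cannot correct each compound's recovery or ion suppression. We therefore filter features using blanks and pooled controls, then confirm leading bile acids with authentic and isotope-labelled standards, since isomers can share spectra.

So we can run this as planned as a discovery study. We define chart criteria beforehand and record prior encephalopathy, liver function, lactulose, rifaximin, ursodeoxycholic acid and follow-up length. We compare post-shunt bile acids and each patient's log post-to-pre ratios across ordered grades, controlling the false discovery rate, and also compare 2+ with the rest because charts distinguish 0 from 1 poorly. A graded trend identifies a candidate marker associated with later encephalopathy. With roughly seven patients per grade, it needs independent validation and does not establish cause, while a null result leaves moderate effects open.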